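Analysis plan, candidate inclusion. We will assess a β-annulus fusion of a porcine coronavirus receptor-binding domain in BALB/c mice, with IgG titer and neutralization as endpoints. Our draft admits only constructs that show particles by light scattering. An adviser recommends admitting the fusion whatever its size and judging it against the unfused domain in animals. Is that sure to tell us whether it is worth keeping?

Requiring particles can exclude a substantially better immunogen, as it would one apparently monomeric β-annulus receptor-binding domain fusion. Yes, an informative mouse comparison answers our question, although our fusion may lose and this selection policy has never been benchmarked against others.

We will therefore test folded, affinity-purified protein without isolating monomer, using six mice per arm and matching boundaries, tags, purification, endotoxin, dose and adjuvant. Both endpoints will be compared after prime and boost. Failed, saturated or noisy comparisons will be adjusted and rerun. We will abandon the fusion if useful improvement is excluded, and confirm clear superiority with another batch.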